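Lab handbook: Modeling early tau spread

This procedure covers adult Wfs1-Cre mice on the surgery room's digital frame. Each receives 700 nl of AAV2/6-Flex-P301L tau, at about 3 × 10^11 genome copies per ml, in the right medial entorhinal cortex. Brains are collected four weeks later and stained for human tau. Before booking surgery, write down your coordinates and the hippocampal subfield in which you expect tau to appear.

1. For CA1-selective spread, inject at AP −4.85, ML +3.45 and DV −3.3 mm. Depth matters because Wfs1-Cre alone does not spare the dentate gyrus.
2. If you use DV −3.7 mm, predict dentate tau with weaker CA1 labeling. That pattern need not mean Cre specificity failed.
3. Pilot both depths with a Cre-dependent reporter and see where axons end, because the evidence is thin and establishes no sharp boundary.
4. Classify actual placements before viewing hippocampal staining, to avoid bias. Keep dorsal and ventral animals separate, since pooling blurs their different destinations.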